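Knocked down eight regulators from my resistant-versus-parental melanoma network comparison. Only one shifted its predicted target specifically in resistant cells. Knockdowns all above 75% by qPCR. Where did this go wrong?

Most likely it went wrong in treating network differences as causal predictions. Expression networks pick up shared drivers, often misdirect edges and differ by chance, so one in eight is not a surprising yield.

Sort the seven misses by how they failed:

- If the target moved in both lines, the regulation is probably real, but the parental network missed it. Select candidates by directly testing the difference in edge strength.
- If it moved in neither, the edge may be unstable, reversed or driven by cell state. Bootstrap the networks and adjust for MITF/AXL state and proliferation. Paralogue compensation is also possible, and needs a double knockdown.
- If it moved as predicted but noisily, you may lack power. Use at least three or four independent replicates and test the interaction between knockdown and cell line.

Before discarding any, check protein depletion by western, since 75% less mRNA can leave plenty of activity. Also confirm that drug exposure matched the conditions behind the network.

Next, I'd take the hit and the two or three most stable candidates, use two independent siRNAs or CRISPRi guides each, and sample at 24, 48 and 96 hours, with and without drug. Read out each regulator's whole predicted target set, which is more robust than one gene, and confirm the hit by rescue before building on it.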